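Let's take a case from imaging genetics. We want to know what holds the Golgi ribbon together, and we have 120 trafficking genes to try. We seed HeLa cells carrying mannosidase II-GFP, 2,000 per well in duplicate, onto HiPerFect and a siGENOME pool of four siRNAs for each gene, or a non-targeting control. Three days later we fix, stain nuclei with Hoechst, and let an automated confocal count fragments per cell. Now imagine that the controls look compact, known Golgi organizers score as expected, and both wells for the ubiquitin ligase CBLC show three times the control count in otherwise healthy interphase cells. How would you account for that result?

I first ask whether the count reflects a real change in the ribbon. Mitosis and apoptosis both scatter the Golgi, but they would have to affect many cells to triple the count, and these are healthy interphase cells. The compact controls also argue against the transfection reagent or the GFP marker being responsible.

My more serious concern is that one of the four siRNAs represses other transcripts through a partial seed match. Both wells received the same pool, and the non-targeting control has different seeds, so neither comparison would reveal this. To explain the result, that repression would have to disable ribbon maintenance substantially while sparing general cell health. Seed effects on individual genes are usually modest, and pooling lowers each duplex's dose, although the Golgi responds to enough genes that this remains a credible alternative. For a strong phenotype in a small, functionally selected library, I lean toward the intended target, provided it has a sensible route to the Golgi.

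CBLC does have one. Cbl family ligases restrain activated tyrosine kinases, including Src, and elevated Src activity can disperse Golgi membranes and alter their traffic. Losing that restraint could weaken the connections between stacks without killing the cell. Mannosidase II-GFP would remain in the separated stacks, and the software would count more objects. The images alone cannot establish that mechanism or show whether each stack is intact.

My working explanation is therefore that CBLC helps keep Golgi stacks linked into a ribbon, and that depleting it lets them separate, possibly through excess kinase signalling. I would take it forward as a good screening hit, confirming the assignment by checking that at least two individual siRNAs fragment the Golgi in step with CBLC knockdown and that resistant CBLC restores it. A ligase-dead rescue construct would then test whether ubiquitination is required.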